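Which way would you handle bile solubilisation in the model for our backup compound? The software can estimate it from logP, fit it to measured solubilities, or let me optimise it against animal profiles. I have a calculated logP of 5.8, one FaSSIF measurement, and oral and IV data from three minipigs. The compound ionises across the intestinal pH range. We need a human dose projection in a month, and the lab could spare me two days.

Fit it to measured solubilities, and use the two days to get them. An estimate from a calculated logP of 5.8 could be out tenfold, while optimising against three minipigs confounds solubilisation with permeability, precipitation and first-pass loss. One FaSSIF value cannot separate neutral from ionised partitioning.

- On day one, set up duplicates at pH 5.0, 6.5 and 7.5, each with 0, 3 and 15 mM taurocholate at a fixed 4:1 ratio to lecithin. Shake about 1 mg of the intended solid form in 0.5 mL at 37 °C.
- On day two, sample at about 20 and 24 hours to check for drift, centrifuge and assay. Record final pH and confirm that solid remains.

If the compound is a zwitterion, media without fatty acid may overpredict fasted exposure. Check on day one with extra vials containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted (3 mM, pH 6.5) and 6.5 and 0.72 mg/mL fed (15 mM, pH 5.0). Fit that pair separately and project the dose both ways.

Fit the neutral and ionised partition coefficients together, fixing pKa if it has been measured. Use glass and take particular care over the plain buffer values, because adsorption losses inflate the apparent solubilisation. Also check that you haven't entered FaSSIF solubility as aqueous solubility, which counts bile twice.

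Then fix minipig disposition from the IV data and predict the oral profiles using minipig physiology. If they miss, examine precipitation, particle size and first-pass extraction before touching the bile term.

If the lab time falls through, fit to your single FaSSIF value, vary ionised partitioning widely, and present the human dose as a range.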